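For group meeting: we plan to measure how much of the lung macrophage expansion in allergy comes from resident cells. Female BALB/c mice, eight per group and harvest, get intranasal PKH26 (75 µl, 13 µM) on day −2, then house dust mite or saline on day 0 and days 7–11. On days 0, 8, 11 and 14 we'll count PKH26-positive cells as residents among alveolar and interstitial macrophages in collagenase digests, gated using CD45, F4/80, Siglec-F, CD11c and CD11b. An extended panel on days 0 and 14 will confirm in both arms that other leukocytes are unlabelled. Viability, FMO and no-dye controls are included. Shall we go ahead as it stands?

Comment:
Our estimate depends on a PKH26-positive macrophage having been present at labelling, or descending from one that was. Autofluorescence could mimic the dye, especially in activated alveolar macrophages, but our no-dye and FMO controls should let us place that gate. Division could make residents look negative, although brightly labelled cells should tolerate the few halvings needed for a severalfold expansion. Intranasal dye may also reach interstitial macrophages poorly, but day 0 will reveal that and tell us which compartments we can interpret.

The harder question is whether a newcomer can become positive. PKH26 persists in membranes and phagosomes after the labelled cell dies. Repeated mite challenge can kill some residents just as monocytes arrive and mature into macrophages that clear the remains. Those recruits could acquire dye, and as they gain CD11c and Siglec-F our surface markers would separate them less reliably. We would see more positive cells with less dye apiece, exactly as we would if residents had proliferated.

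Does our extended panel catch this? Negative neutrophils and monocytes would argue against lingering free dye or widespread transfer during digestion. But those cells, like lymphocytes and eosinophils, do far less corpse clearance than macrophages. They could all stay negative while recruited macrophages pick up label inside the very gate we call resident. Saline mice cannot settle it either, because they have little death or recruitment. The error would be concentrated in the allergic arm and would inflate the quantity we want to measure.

Timing leaves a further gap, since we count residents on days 8 and 11 but never test specificity then. Which other phagocytes could hold dye that week and be gone by day 14? Dendritic cells are short-lived and migratory, and our five markers do not cleanly separate them from interstitial macrophages.

That argument only makes them suspects. It takes an experiment to find out what happens, and the little that others have done indicates that dendritic cells can become PKH26-positive during the challenges, with monocytes and granulocytes remaining negative. The route is unproven, and baseline, saline and endpoint samples may all look clean.

So we should not proceed as written. We will extend the specificity panel to days 8 and 11 in allergic and saline mice, gating dendritic cells apart with CD64 and MerTK and excluding them from resident counts. If they carry dye, recruited macrophages may too, and we will not treat the label alone as proof of residency.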